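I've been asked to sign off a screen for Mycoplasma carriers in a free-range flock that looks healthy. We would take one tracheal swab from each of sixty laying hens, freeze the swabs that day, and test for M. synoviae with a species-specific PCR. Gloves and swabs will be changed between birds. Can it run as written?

Carry-over between birds is the first worry, but fresh gloves and swabs deal with it.

I notice that each bird will be classified from one location. That undercounts whenever the organism mostly lives somewhere else in the body. Healthy wild geese are the example I know: their mycoplasmas favour the cloaca, and throat sampling overlooks most carriers.

For that to happen here, the airway would have to be a poor place to find my target. But these are chickens, and M. synoviae inhabits their airways, where tracheal swabs detect it much more often than cloacal ones. The preference seen in geese doesn't apply.

I'll approve the plan unchanged: one gentle tracheal swab per hen, same-day freezing, the species-specific PCR with its normal controls, and positives reported out of hens tested.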